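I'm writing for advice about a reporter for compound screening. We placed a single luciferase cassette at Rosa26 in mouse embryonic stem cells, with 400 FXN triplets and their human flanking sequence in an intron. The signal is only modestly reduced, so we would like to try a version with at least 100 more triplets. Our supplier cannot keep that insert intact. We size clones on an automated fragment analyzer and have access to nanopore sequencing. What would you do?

I would grow the tract inside your reporter line by making a single neighboring break with wild-type Cas9. Protecting the cassette with a nickase is tempting, but you could screen hundreds of clones and find nothing. Nick-driven expansion is a feature of C9orf72 that should not be assumed for FXN. With a full cut, expect most tracts to stay as they are and roughly one clone in thirty to gain 100–240 triplets.

That estimate has a thin basis, findings vary from lab to lab, and your cassette is a new context. Treat the first plate as a check, ideally with a nickase arm for comparison.

1. Select a guide cutting about 15 bp outside the tract, in unique sequence clear of splice signals. Try upstream and downstream in separate samples if you can.
2. Assemble about 120 pmol of wild-type Cas9 with 230 pmol of guide RNA, then electroporate two million cells. Leave out donor DNA and drug selection. Derive subclones from untreated cells as well.
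3. Recover the cells on feeders for two days, replate on gelatin, and collect colonies ten days after the pulse.
4. Budget for 200–300 colonies, or around six to ten hits. Put your observed frequency p into ln(0.05)/ln(1−p) to find the number needed for a 95% chance of one or more. At 1%, you need about 300.
5. Amplify across the repeat and run parental product on the same analyzer plate. Pursue larger peaks. A flat trace can reflect loss of a primer site and is not a hit.
6. Use nanopore reads to check tract length, interruptions and mixed populations.
7. Read both flanks, since small indels at the break are likely and could alter luciferase output. Assay cut clones that stayed at 400 triplets beside the expanded ones. Should you want a further increase, first make sure the guide still matches.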